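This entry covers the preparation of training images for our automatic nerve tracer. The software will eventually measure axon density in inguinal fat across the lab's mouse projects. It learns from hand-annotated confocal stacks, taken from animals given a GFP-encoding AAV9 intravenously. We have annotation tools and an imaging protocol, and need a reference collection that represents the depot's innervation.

These images arise when virus enters a neuron, its promoter drives GFP, and the protein fills the axon. Fibres that fail to express are annotated as background, so the tracer inherits the vector's bias.

1. Select EF1α, because it labels tyrosine hydroxylase (TH)-positive and CGRP-positive fibres with less non-neuronal signal than CAG. Avoid relying on hSyn1, which can miss both despite abundant local synapsin. Anti-GFP amplification does not restore them.
2. Deliver 1e12 vector genomes retro-orbitally and allow four weeks for expression. Give control mice saline so that annotators can recognise autofluorescence.
3. Counterstain for TH and CGRP alongside GFP, since the promoter does not identify cell type. Annotate away from fluorescent cell bodies, which obscure thin axons.
4. Measure the labelled fraction of each class in bundles, perivascular nerves and parenchyma before training. Supporting evidence is slim and varies by laboratory, so reconsider the promoter or capsid if either class drops out.
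5. For a subtype-specific collection, add Cre dependence while retaining EF1α, which avoids the hSyn1 problem. Check Cre-negative animals for leak.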